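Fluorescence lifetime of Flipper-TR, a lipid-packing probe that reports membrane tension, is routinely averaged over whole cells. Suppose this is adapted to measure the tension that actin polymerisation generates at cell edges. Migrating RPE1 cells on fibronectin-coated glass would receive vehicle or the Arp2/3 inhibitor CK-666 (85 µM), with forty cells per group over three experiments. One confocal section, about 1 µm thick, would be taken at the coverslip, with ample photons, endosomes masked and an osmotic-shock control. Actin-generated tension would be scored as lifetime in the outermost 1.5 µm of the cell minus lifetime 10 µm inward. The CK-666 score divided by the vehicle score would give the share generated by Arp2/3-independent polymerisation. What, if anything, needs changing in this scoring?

Photon noise and endosomes are covered, and osmotic shock will show that the probe responds. So let's think about what is actually inside that optical section. A lamellipodium is only about 0.1 to 0.2 µm thick, so at the edge you collect both the bottom and top membranes. Ten micrometres inward, the cell may well be thicker than the section, leaving you mostly with the bottom one. You would be subtracting the adherent surface from a mixture of adherent and free surfaces.

Would that matter? Flipper reads packing, which depends on composition as well as tension, and those surfaces needn't match. If the top read 0.2 ns longer and supplied half the edge photons, you'd score about 0.1 ns with no edge-to-interior gradient in either membrane.

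Perhaps it cancels in the ratio? Only an unchanged geometry would help, and even then a shared offset distorts a ratio. But CK-666 should suppress the lamellipodium, probably leaving a thicker edge with less top membrane in focus. The score could collapse through shape alone, reproducibly across all forty cells, and the osmotic control wouldn't reveal it.

Could we isolate the bottom membrane everywhere? A confocal can't separate two membranes that close together. We can, though, include both everywhere by collecting the full cell height.

Even then, the ratio wouldn't be a share. The remaining difference could reflect lipid composition or adhesion, and other actin networks may reorganise when Arp2/3 is inhibited.

So I'd replace the single section with a short z-stack and score the edge against an inward reference that weights top and bottom membranes equally, in both groups. Then drop the ratio, and report vehicle minus CK-666 in nanoseconds, as an Arp2/3-dependent change in edge lipid packing.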